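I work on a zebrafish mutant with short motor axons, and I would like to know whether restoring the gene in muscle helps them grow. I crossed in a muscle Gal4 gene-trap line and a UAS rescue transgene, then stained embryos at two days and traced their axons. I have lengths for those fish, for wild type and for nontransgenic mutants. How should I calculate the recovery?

Fish like these inherit a trap insertion along with the rescue transgene, and that insertion may disrupt a gene muscle needs. Carriers can look healthy while mutant carriers grow even shorter axons, so matching nontransgenic mutants could conceal real recovery.

Check where your trap landed, and measure mutant siblings carrying one Gal4 copy without the rescue transgene (D). Compare your rescued fish (R) with them, reporting R − D and its confidence interval. With wild type as W, the fraction recovered is (R − D)/(W − D). Your line may prove harmless, but use nontransgenic mutants only if they match D within a narrow interval.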